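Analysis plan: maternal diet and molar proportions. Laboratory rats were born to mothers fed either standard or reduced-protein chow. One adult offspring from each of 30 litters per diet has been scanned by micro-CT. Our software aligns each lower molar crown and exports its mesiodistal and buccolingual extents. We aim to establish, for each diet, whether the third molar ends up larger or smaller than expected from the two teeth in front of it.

Crown length and crown area (length × width) will be equal primary outcomes, taken from identical teeth. A single outcome could mislead, because a long but slender third molar can be above expectation in length and below it in area, and neither measure is known to be superior. For each outcome and diet, we will estimate the mean of D = (M3 − 2M2 + M1)/M1 with a 95% bootstrap interval. Each direction will be reported with its measure. An unqualified "larger" will require both intervals above zero, and "smaller" both below.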